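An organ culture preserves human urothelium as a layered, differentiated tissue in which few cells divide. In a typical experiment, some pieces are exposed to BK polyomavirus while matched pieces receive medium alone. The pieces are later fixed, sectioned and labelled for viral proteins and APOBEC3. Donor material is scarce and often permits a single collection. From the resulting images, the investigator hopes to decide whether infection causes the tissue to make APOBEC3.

A section records only what was present at fixation, so the design follows from the order of events.

First, infected cells make large T antigen and then VP1. Both can be widespread by day 14. Later, nuclei develop lytic changes, and infected cells are isolated and extruded from the surface. APOBEC3 becomes detectable around these sites, probably in part through late interferon signalling. As a rough description:

APOBEC3-positive cells seen ≈ extrusion sites sampled × responding cells per site.

The number of virus-positive cells is not a term in this product. When extrusion sites are rare, the product is near zero however convincing the infection looks. This is why fixing at the first viral staining falls short, and it leads to the following steps.

1. Make the first term large by fixing infected and mock pieces at about day 21. This matters most. Extrusion is then active and infected cells are still plentiful. Spare tissue can provide a day 14 comparison.
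2. Verify that term by finding inclusions, dissolving nuclei and departing VP1-positive cells. Because sites are scattered, cut several levels.
3. Capture the second term by co-labelling APOBEC3 with a viral protein. Most responders lack viral antigen, so compare infected cells, their neighbours and remote cells separately with mock.
4. Narrow down the enzyme by pairing an APOBEC3A/B/G antibody with one specific for APOBEC3A. Staining by only the first suggests APOBEC3B without proving it.
5. Interpret a zero by asking which term vanished. With infection but no extrusion, extend the next donor's culture if mocks stay healthy. With little surviving epithelium, shorten it. Only late foci and a successful positive control make a negative convincing.

Day 21 has modest support and may shift with donor, dose or strain, which makes step 2 essential. The images cannot demonstrate mutagenesis or prove that antigen-negative cells are uninfected.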